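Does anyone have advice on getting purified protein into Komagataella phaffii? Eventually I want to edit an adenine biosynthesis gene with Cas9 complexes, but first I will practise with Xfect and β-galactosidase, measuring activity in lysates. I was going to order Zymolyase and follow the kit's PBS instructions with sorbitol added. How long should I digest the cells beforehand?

Best answer: My bet is that you won't need to digest them. Xfect gets active β-galactosidase into baker's yeast and Candida utilis with their walls on, and the total, including enzyme stuck outside, is close to what spheroplasts pick up.

I'd spend the first day on buffer. In C. utilis, the usual PBS procedure gives under half the activity you get from young cells in salt-free MES, which makes MES worth a shot in your species.

Harvest below OD600 1 and split the cells between PBS and 10 mM MES, pH 6.0, without salt. Let 4 µg of enzyme sit with the recommended Xfect dose for half an hour at room temperature, then give it an hour with the cells at 30°C. Include tubes without Xfect. Wash in PBS, strip surface enzyme with 1% trypsin for 5 minutes at 37°C, wash again and lyse. Cas9 will need its own editing check, since internal protein can be trapped in vacuoles.

Hold off on the Zymolyase unless both buffers give too little internal activity.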